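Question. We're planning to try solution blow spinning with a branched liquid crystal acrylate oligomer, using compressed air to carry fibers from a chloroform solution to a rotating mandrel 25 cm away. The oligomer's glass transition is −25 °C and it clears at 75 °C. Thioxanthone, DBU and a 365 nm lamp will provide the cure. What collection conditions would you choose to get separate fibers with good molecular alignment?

Best answer. You'll be collecting liquid threads and asking a reaction to solidify them before they run together. That makes it a race, and changing the temperature affects both runners. Cold can preserve a shape for longer and still leave you worse off, if it delays solidification even more.

For you, the contest is between acrylate gelation on one side and coalescence and mesogen relaxation on the other. Your air stream also keeps supplying oxygen, which inhibits radical curing, and evaporating chloroform cools the fibers. With a cool mandrel you might get a smeared film and decide, wrongly, that blow spinning can't handle this material.

In electrospinning of this kind of oligomer, collecting at about 50 °C can improve both fiber shape and alignment, probably by hastening the cure more than the flow. That rests on little evidence, and whether it carries over to your instrument needs checking.

I'd begin with an infrared lamp holding the mandrel near 50 °C, and UV at about 0.4 W/cm². Measure the surface temperature with the air running, because the jet will carry heat away. Then repeat with the infrared lamp off. Wash both samples in dichloromethane and compare them by electron and polarized microscopy. If the benefit transfers, the warm sample should show cleaner fibers and stronger birefringence.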